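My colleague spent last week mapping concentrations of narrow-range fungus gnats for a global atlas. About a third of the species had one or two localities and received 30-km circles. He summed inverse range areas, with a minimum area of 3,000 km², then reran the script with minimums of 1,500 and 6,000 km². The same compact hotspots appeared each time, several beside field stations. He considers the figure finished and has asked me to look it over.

The agreement is weak reassurance, because all three minimums are close to one circle's area. Even the largest lets a gnat caught once outweigh a species spanning 100,000 km² about 17 times. Single catches usually understate ranges, so all three maps may be highlighting where traps stood.

I would retain every species and replace the weight with 1/(A + c), where A is range area. Begin at c = 60,000 km², around twenty circles, which cuts that advantage to 2.5.

He should then map the highest-scoring tenth of land at 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². The value to adopt is the lowest at which the spots around trapping sites mostly dissolve and well-established small centers survive. This inspection is necessary because 60,000 has not been tested against true ranges, and excessive damping leaves little more than a richness map.

Before publication, he should flag centers that depend on the constant and overlay smoothed record density, since some collecting bias will remain.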